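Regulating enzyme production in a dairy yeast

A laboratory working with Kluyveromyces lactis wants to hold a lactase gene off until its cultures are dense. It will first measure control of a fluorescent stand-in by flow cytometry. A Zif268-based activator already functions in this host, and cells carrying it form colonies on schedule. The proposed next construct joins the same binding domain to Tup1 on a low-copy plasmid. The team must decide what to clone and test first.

The first construct should use TetR, because tolerance of an activator is a poor guide to tolerance of a repressor. In Saccharomyces cerevisiae, Zif268 bearing Tup1 or the Sin3 C-terminus can stop colonies reaching a pickable size, even when moderately expressed from a centromeric plasmid. On TetR, those domains repress while leaving colony growth normal.

Accidental silencing of essential genes is the likely explanation. Estimate chance binding sites as 2G/4^L, with G the genome size and L the site length. A genome near eleven million bases should contain about 80 copies of a nine-base site, but effectively no copies of the 19-base tet operator.

Express a fusion of TetR, an SV40 nuclear localisation linker and Tup1 at a moderate level, and insert four tet operators into the target promoter. Measure individual cells against that promoter without repressor, and test release with 50 µM tetracycline.

The evidence is thin even in baker's yeast, and neither outcome is established for K. lactis. Transform any Zif268 version alongside TetR and empty-vector controls, and compare colonies before planning measurements.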